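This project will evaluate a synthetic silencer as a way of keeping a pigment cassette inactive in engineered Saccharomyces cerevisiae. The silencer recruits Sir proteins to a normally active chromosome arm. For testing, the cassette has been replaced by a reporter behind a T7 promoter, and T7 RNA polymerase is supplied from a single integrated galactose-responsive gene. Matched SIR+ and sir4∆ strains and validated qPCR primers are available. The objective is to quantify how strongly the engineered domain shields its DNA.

**Rationale.** The primary outcome will be repression shortly after polymerase is first induced. Maintaining cultures in galactose would be simpler, but silent chromatin leaks during extended exposure. At a natural silent locus, that can make protection on the order of a hundredfold look like a fewfold, so an effective silencer could be dismissed.

**Sampling**

1. All plates and starters will be free of galactose. Three independent starters per strain will grow overnight at 30°C in synthetic medium with 2% raffinose, avoiding the lag caused by glucose.
2. Cultures will be diluted to OD600 0.15 in raffinose medium and sampled, uninduced, at 0.7.
3. Prewarmed 20% galactose will be added to a final 2%. Warm galactose medium will be used to hold OD600 at 0.7–0.8.
4. Separate RNA and protein pellets will be snap-frozen after 0.5, 1, 2, 4 and 8 hours and stored at −80°C.

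**Analysis**

5. Total RNA will be reverse transcribed with random primers, because T7 transcripts appear to be incompletely polyadenylated.
6. Repression at each time will equal (reporter/reference in sir4∆) divided by (reporter/reference in SIR+).
7. The primary time will provisionally be two hours. That choice rests on HMR with multicopy polymerase and may not transfer to this design. A pilot will therefore fix a time when sir4∆ signal is strong and SIR+ remains near baseline.

**Controls**

8. Immunoblots will compare polymerase levels at every time, and strains without polymerase will define background.
9. Serial dilutions of sir4∆ RNA will establish the detection limit. SIR+ values below it will yield only lower bounds on repression.

**Reporting.** Every ratio will carry its induction time. Late samples will be presented separately as escape. The results will not distinguish blocked binding from inhibition after binding, or establish repression of the pigment cassette's own promoter, which requires a direct test.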